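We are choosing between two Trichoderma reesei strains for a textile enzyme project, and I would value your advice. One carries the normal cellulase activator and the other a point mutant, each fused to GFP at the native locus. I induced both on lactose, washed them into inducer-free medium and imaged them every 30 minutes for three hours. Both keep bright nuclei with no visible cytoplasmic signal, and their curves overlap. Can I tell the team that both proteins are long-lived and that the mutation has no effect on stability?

You cannot say that yet, because two proteins with very different lifetimes could give those same curves. When a fusion is degraded, its protease-resistant GFP may survive, and in T. reesei that remnant seems to stay inside the nucleus. You need to separate full-length protein from free tag by Western blot at the times you image.

Begin by verifying that each fusion complements an activator deletion. Try the tag at both ends, then use the same working orientation for both variants.

Repeat the washout with the strains side by side. Freeze mycelium immediately after each image, and make cold extracts containing protease inhibitors. Carry a stable GFP fusion through the extraction as a check on general proteolysis.

Run equal loads of roughly 20 µg and probe with anti-GFP, leaving the membrane uncut between the fusion and the 27 kDa position. Add a lane of untagged parent and a lane with far less protein from a strain making only GFP. Examine that strain under the microscope too, to see whether free GFP evens out across the nuclear envelope.

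Quantify below saturation. For each strain and time, calculate full-length signal / loading control, and full-length signal / total GFP-specific signal. Where the second value remains high, brightness is an acceptable stand-in. Where it decreases, compare the strains using the first. The answer can differ between fusions, so assess each separately.

Because your question concerns stability, also block new synthesis with cycloheximide, beginning at about 50 µM. A full-length band that vanishes faster than the fluorescence shows that imaging understates turnover. Measure cellulase transcripts for comparison.

There is no established correction factor for the images, and whole-cell blots cannot show where breakdown happens. Blot nuclear fractions if you need nuclear quantities. Today, you can tell the team that both strains retain nuclear fluorescence, while either could be losing intact activator.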